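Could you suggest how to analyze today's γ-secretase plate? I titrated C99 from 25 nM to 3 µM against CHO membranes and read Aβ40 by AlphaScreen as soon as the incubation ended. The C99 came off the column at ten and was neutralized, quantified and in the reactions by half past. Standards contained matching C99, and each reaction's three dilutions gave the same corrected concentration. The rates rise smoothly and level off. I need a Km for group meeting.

An ordinary saturation fit is right here. These curves become suspect when C99 has been frozen, particularly for over a week, because apparent aggregation can distort the low-substrate readings despite a healthy plateau. Yours went from column to reaction in half an hour, so storage played no part, and your dilutions already agree. Fit the rates by nonlinear regression to v = Vmax[S]/(Km + [S]), look over the residuals, and present the result as the apparent Km for Aβ40 with its confidence interval. The plate does not need redoing.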